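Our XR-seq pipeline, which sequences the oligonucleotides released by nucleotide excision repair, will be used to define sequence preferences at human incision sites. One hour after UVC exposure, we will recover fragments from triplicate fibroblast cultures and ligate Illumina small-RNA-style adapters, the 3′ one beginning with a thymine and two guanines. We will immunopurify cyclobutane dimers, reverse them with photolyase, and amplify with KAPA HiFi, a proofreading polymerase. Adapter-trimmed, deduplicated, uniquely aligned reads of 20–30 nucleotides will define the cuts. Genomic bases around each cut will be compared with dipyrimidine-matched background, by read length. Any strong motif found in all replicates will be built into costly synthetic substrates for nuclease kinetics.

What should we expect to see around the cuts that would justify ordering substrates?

The strongest signal should be the lesion itself, a pyrimidine pair roughly five to eight nucleotides from the 3′ end. Its composition may be skewed, because cytosines in dimers deaminate readily to uracil, which stalls standard KAPA HiFi after photoreversal. That favors thymine dimers, although a background matched for dipyrimidine type and position should absorb most of the effect.

The ends are more troublesome, because your reads have passed through ligation and your genomic background has not. Ligation efficiency depends on terminal bases and on how fragments pair with adapters, so it can create a motif just inside either cut. All three replicates would share that bias, and deduplication cannot restore fragments that never ligated.

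Bases outside the cuts look safer, since the ligase never encounters them, but they depend on placing the boundary correctly. Your 3′ adapter begins with a thymine and two guanines. If trimming accepts a three-base terminal match, on a short read or during a second pass, it can remove those same bases from a genuine insert. The shortened read still aligns uniquely, and the genome then displays that triplet immediately beyond the supposed incision. Amplification primers annealing within an insert could leave a similar mark. A given triplet occurs by chance at roughly one site in 64, so miscalling only 5% of ends would enrich it about fourfold. A single trimming pass requiring a long adapter match makes the trimming error unlikely, but replicate agreement offers no protection.

I expect, with moderate confidence, only weak true preferences, because XPF and XPG mainly recognize DNA junction structure. A sharp motif, especially one matching the adapter's start or confined to certain read lengths, is more likely technical. Retrim the raw reads once, requiring at least ten adapter bases, and prepare one library using different adapters with randomized ligating ends. Order substrates only for a motif that keeps its identity and position through both checks.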